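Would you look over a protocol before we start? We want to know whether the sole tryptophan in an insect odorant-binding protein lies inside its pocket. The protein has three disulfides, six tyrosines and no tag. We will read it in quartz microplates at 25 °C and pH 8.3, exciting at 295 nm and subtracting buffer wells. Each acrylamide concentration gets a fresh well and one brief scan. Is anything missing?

Photobleaching is the usual concern in a quenching series, but one brief scan per fresh well keeps damage from accumulating.

I am more interested in your blank, which omits the entire protein when you want to study only one residue. Wherever the material around a target emits in the target's band, such a blank leaves the two added together. In frozen leaves, light from one photosynthetic complex trails into the band used to measure the other, inflating the apparent flow of energy between them.

Your overlapping neighbour could be ionized tyrosine. Although free tyrosine has a pKa near 10.5, some proteins lower it to 7–8. Tyrosinate emits at 340–345 nm, so a tryptophan deep in the pocket could appear partly exposed, and the quenching slope could shift in either direction. Evidence for this interference is thin, and I can only suspect it in your protein.

Still, tyrosinate absorbs at 295 nm, so that setting cannot certify the light as tryptophan's. Add wells of a tryptophan-free variant, matched in concentration, pH and reader settings, before interpreting anything. If they read essentially like buffer, your protocol stands. If they emit, treat subtraction as approximate and make the protein with 7-azatryptophan at that site. Excite it at 310 nm and detect near 380 nm, after checking that it still binds odorant and that unlabelled protein gives no band.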